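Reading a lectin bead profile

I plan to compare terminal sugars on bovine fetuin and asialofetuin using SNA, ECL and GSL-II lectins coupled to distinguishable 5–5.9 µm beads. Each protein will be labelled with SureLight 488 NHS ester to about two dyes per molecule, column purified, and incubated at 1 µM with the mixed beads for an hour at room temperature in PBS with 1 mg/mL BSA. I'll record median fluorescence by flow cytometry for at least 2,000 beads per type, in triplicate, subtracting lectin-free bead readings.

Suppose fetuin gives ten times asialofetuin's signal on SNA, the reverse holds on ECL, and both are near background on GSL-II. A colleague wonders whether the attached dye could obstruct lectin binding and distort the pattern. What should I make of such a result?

NHS labelling is routinely used on soluble proteins such as antibodies, and it preserves lectin binding provided that the reactive amines are on the polypeptide and the glycans remain exposed. Fetuin fits those conditions. The dye attaches to lysines and the N-terminus, while the amino sugars are acylated and offer no free amine.

Your colleague's concern would therefore have to be steric. Two small dyes might occasionally sit near a glycan, but fetuin has three branched N-glycans with several termini each. To create your pattern, the dyes would have to block most SNA binding on one protein and most ECL binding on the other, despite identical backbones. That is implausible. Unequal brightness cannot explain it either, since that would favour the same protein on both beads.

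I would take the result at face value. Fetuin carries α2,6-linked sialic acid, recognised by SNA, and desialylation exposes the Galβ1,4GlcNAc recognised by ECL. Low GSL-II binding is expected because galactose still covers the GlcNAc in both, although an agalacto glycoprotein would confirm that those beads are active. The tenfold ratios describe relative binding and need not equal the ratios of sugar content.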